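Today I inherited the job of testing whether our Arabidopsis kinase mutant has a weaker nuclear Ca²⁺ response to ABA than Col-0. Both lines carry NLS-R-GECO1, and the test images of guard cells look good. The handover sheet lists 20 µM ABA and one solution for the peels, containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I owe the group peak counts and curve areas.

Using one solution throughout is tempting, but that trace of calcium can keep nuclei firing without any ABA. The mutant might retain this background, and I could then miss a real defect. I cannot reliably untangle two irregular signals afterward.

I will therefore use the listed recipe for three hours of opening in light and leave out CaCl₂ once each peel is on the microscope. I need 30 baseline frames at ten-second intervals, then 45 minutes of ABA, still without calcium so that only one thing changes. A final five minutes of 100 mM CaCl₂ will distinguish silent cells from failed sensors.

With F₀ as my baseline mean, I will compute y = (F − F₀)/F₀, count rises and falls of 0.5 or more if noise permits, and total (y₁ + y₂)(t₂ − t₁)/2 for area.

The basis for omitting calcium is slim and the mechanism unknown. My first session therefore goes to full-length vehicle runs in each buffer, plus a check that Col-0 still responds after brief withdrawal.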